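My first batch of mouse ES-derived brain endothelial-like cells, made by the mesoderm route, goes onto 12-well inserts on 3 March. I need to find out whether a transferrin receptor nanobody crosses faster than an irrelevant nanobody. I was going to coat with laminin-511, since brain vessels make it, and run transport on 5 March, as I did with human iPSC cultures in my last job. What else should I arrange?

Arrange daily feeding and move transport to 10 or 11 March, with analysis afterwards. Your mouse cells need roughly a week to form a tight layer. On 5 March, both nanobodies could slip between cells and conceal any receptor-mediated advantage.

Switch the coating to 80 µg/mL collagen IV with 20 µg/mL fibronectin, which should roughly double resistance. Seed 1 × 10⁶ strained cells/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. Below, use half endothelial and half astrocyte-conditioned medium with bFGF, retinoic acid, 1.4 µM hydrocortisone and, at seeding, 10 µM Y-27632.

Maintain retinoic acid at every feed and follow (resistance − blank) × area. Expect low values initially. Because this schedule rests on one line, let your plateau fix the date within days 5–10. Require at least 300 Ω·cm², checking with your irrelevant nanobody that this antibody cutoff suits smaller cargo.

Compare filter-corrected permeabilities using 1/Pe = 1/Papp − 1/Pblank, where Papp is receiver accumulation rate/(area × donor concentration). Confirm any advantage in vivo.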